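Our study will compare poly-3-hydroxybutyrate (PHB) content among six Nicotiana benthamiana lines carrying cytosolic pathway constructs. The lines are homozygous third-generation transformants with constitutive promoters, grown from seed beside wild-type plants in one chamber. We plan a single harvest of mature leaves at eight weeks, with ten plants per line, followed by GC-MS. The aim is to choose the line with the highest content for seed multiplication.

**Timing.** We will harvest once, as planned. Sampling can mislead after agroinfiltration, when leaves have had only three to five days to make a slowly accumulating polymer and expression is about to fade. Such experiments warrant re-infiltration on day 5 and harvest on day 13. Our plants inherit the pathway and express it throughout leaf growth, so there is no brief pulse to renew and no reason to add a waiting period.

**Measurement.** We will take leaves from the same position on each plant, record visible damage, and weigh and freeze about 100 mg. Samples will be processed in random order. The ratio of the PHB derivative to the internal standard will be calibrated against pure PHB and converted to polymer per gram.

**Comparison.** Each plant will count as one replicate. We will report line means with confidence intervals and compare them by analysis of variance, transforming the values if needed. Only lines exceeding both wild-type background and the quantification limit will be ranked. Growth and fertility will decide between close candidates.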